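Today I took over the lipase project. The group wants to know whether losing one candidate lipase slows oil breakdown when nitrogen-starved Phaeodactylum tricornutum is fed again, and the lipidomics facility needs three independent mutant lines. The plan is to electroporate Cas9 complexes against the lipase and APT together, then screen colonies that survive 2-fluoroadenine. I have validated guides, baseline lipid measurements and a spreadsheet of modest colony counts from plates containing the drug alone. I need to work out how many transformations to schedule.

The lipid comparison depends on having enough resistant colonies to find three with both lipase alleles disrupted. Simply scaling up from the spreadsheet would build an avoidable loss into the schedule, because those plates lacked adenine. Including it at 5 µg/ml brings substantially more APT knockouts through, and the drug still removes unedited cells.

Someone will object that these mutants cannot salvage adenine and that it makes wild type sick. Both points are true, but neither predicts what happens to newly edited cells under selection. The benefit has no confirmed mechanism and has had little direct testing, so I will size it in a pilot before committing to dates.

First, I will electroporate the pilot and a guideless control, and allow two days without selection for the remaining APT protein to run down. Meanwhile I will make half-salinity L1 agar with 10 µM 2-fluoroadenine, with and without 5 mg/L adenine free base. I am treating that dose and interval as starting points.

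Next, I will check a little of each sample for viability on plain agar and spread all the rest evenly across the two selective media at several densities. The control ought to remain bare on both. After a minimum of two weeks, I will restreak and genotype both alleles of APT and of the lipase.

Yield on each medium is colonies multiplied by the fraction confirmed as APT-edited, divided by cells plated. Multiplying the supplemented yield by cells per transformation, and then by the fraction of those clones that also lack the lipase, gives the expected useful lines per transformation. I will divide three by that number, round up and add spare runs.

For lipidomics, I will keep an APT-only mutant as a comparator and grow every line without adenine or drug, so that harm to the wild type cannot distort the result.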